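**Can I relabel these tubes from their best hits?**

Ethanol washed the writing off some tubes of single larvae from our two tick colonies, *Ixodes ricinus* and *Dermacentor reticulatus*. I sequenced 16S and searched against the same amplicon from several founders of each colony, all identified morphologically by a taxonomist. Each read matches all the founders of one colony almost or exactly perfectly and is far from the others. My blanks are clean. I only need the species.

**Best answer:** A hasty top-hit identification gets the species wrong when it copies a mistaken name from a reference. That can happen even with a perfect match to a complete mitogenome, and it is easy to miss when the real species has no sequence for the marker. With unverified public records, you would check that the amplified region groups with independently identified specimens and that all likely candidates are included.

Your references, however, are the identified founders of the very colonies these larvae came from. Their names were established independently of the sequences, both possible species are represented over the right region, and each larva agrees with several founders. There is no lone doubtful record or missing candidate to mislead you.

So yes, relabel each tube with the species of its best hit. These ticks belong to different genera and are readily separated by 16S, so another marker or a tree would add little. Note in your records that the labels were restored by sequencing, save the reads, and put a pencilled paper label inside each tube.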